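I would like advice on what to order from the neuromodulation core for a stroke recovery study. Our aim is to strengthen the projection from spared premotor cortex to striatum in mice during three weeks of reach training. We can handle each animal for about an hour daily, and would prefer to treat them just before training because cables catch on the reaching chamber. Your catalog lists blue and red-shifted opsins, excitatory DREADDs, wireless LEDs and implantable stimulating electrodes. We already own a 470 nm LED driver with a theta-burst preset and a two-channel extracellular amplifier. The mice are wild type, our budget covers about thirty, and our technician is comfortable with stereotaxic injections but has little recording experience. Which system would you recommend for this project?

Order the excitatory DREADD hM3Dq, which needs no cables or recording and suits your technician's skills. Inject retrograde AAV-Cre into dorsolateral striatum and Cre-dependent AAV-hSyn-DIO-hM3Dq-mCherry into spared premotor cortex, about 300 nl each, at least three to four weeks before training. Order an mCherry-only control too.

Give both groups deschloroclozapine, 0.1 mg/kg intraperitoneally, 15 minutes before each session. Use four mice to confirm expression, c-Fos induction and absence of seizures after stroke, leaving thirteen per group, balanced by initial deficit.

This raises the neurons' excitability during practice, including output through their collaterals, so better reaching would not by itself prove stronger striatal synapses. If synaptic potentiation is the essential claim, choose ChR2 with your driver, stimulate before training and unplug. Theta bursts potentiate in some awake preparations but do essentially nothing in others, so first recruit a collaborator to verify in a few awake mice that your preset increases striatal evoked responses relative to test-pulse-only controls.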